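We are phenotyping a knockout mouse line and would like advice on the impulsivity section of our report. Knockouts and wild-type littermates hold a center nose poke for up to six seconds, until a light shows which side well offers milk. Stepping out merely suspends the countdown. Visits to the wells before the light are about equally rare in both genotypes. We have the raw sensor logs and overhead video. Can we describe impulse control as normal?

Calling these mice normal now could misclassify a line that often starts responding too soon but turns back. Well visits capture only completed responses, and the cheaper, aborted ones can be several times more numerous.

Go back to the center-port logs and count each exit before the light that ends in a prompt return without a well visit. Treat these premature initiations as a main outcome beside early well visits. Blind to genotype, use exit durations and video to distinguish them from sensor chatter and wandering off.

For each mouse, divide both counts by the number of trials, allowing several events per trial and omitting correction trials. Choose a boundary between short and long holds before comparing genotypes, then plot both rates against scheduled hold. Differences may surface only during the longer waits. Test genotype, hold length and their interaction, allowing for sex, litter and repeated measures, and report both outcomes.

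Support for this approach comes from rats on unpenalized holds, so check how frequent initiations are in your own mice. Measure locomotion separately too, because a hyperactive line might also withdraw more often.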